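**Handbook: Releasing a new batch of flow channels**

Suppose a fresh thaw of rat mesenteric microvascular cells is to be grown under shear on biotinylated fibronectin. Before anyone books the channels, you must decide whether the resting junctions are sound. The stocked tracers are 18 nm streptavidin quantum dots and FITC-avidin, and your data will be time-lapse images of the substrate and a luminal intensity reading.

One stocked tracer is a quantum dot, which here reads about four times higher than avidin despite being larger. This routine is serviceable, though not proven best.

1. Perfuse the tracers separately, so that each has its own reading.
2. Divide each accumulation slope by luminal intensity and multiply by volume over wall area, to correct for brightness and geometry.
3. Log dots only as apparent permeability, since passage hasn't been distinguished from sticking or retention.
4. Inspect avidin along cell borders, where junctional leak collects. Release channels whose avidin deposits stay faint.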